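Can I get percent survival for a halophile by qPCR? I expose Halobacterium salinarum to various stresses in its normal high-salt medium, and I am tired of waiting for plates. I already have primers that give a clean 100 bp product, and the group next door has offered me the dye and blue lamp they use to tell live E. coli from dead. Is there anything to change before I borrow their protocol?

Change both your primers and your cell preparation, or dead cells will register as survivors. Salt weakens propidium monoazide, and the S-layer seems to restrict its entry.

Plain dilution risks bursting live cells, so transfer them into 2 M NaCl, 25 mM KCl and 15% sucrose. Give them 10 minutes with 5 mM EDTA to form spheroplasts, then stain, illuminate and amplify around 580 bp.

Killed cells should lag their undyed partners by over 10 cycles. Your current primers would give about 3, and skipping EDTA about 6. Live cells should show almost no lag, but test yours, as support comes from a single strain.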